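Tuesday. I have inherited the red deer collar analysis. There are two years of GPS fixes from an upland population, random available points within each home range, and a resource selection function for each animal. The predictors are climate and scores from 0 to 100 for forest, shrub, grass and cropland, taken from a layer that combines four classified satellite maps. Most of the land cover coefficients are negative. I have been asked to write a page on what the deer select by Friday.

Before I write that deer avoid both woods and pasture, I need to think about what a forest score of 40 means. It could be a partly wooded pixel, or one that the four maps label differently. Disagreement leaves no class with a high score, so deer using badly mapped slopes would appear to avoid nearly everything. Accurate collar positions do nothing to fix that.

I'll start by laying out the signs of the important coefficients for all animals together. Contrasting classes going down with none going up would be the warning.

The decisive job is a raster of C = max(p1, ..., pK), the highest class score in each pixel. I must go back to the full layer for this, including land classes left out of the fit and excluding open water. Then I'll view it next to predicted selection and compare C at used and available points, especially in rugged, cloudy terrain. There is no accepted threshold, so the available points are my yardstick.

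If used sites have high C and some sensible class has a positive effect, I can worry less. If they have low C, Friday's page will say, "Use was concentrated where land cover was uncertain, which could reflect patchy ground, poorly fitting classes or mapping errors."

It is tempting to say that deer like edges, and they may. However, Shannon diversity from these scores would rise with disagreement too. I need independent aerial photographs or vegetation plots to tell.

Finally, I'll fit a climate-only version and another that swaps land cover for canopy height or productivity. I'll compare the extent and overlap of favoured areas as well as AUC, since good discrimination and high importance don't establish habitat meaning. The swap may not help, particularly if productivity partly repeats climate. I can't say how large any bias is without outside data.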